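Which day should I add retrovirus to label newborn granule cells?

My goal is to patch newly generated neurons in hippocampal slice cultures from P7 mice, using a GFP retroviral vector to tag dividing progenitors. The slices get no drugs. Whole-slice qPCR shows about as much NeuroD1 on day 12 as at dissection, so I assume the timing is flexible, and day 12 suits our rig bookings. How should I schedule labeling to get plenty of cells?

Label within the first day or so, and check your window with DCX and Hes5. By day 12, granule cell production may be down about 90% with bulk NeuroD1 still looking normal. It marks a differentiation stage in vivo but is unreliable as a culture readout.

Rerun your samples against the dissection baseline. Both replacement transcripts should drop by around half within three days and to 20–30% afterward, with actual neuron yield falling further. The evidence is limited, so pilot early and late labeling and count GFP/Prox1 cells before booking the rig.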